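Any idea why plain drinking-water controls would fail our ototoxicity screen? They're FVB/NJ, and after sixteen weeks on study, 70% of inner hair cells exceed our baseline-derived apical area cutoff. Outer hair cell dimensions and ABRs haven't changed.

My best bet is that the cutoff is picking up a normal age change. In FVB/NJ mice, the inner hair cell cuticular plate can enlarge and develop a small knob by about four months while hearing stays good, so a young baseline inflates damage counts. The size and onset are uncertain, so confirm it in your colony. Stable ABRs and outer hair cells argue against toxicity, although normal thresholds can hide inner hair cell problems, so check wave I amplitudes too.

Next likeliest is a batch difference. Delayed fixation or altered osmolarity can swell inner hair cells, while changes in tilt, cochlear position or scorer can shift their measured area. The cutoff may also be too tight if it came from many cells in only a few mice.

Start by having one person remeasure mixed, blinded baseline and control images from matched positions, then plot the results by mouse and batch. If the difference disappears, it was scoring. Ragged blebs or clustering by processing day suggest preparation, while enlargement across animals with modest knobs and intact bundles favors age. To settle it, process three or four young and study-age untreated FVB/NJ mice together, ideally with phalloidin staining to avoid drying artifacts.

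For the screen itself, compare treated mice with concurrent controls, using area as a continuous measure and the mouse as the unit, and document the change. Score knobs and bundles separately. Aging and damage can look alike from the surface, so check doubtful bulges by TEM: a normal plate stays evenly dense, while a damaged one may be broken up or displaced. If area remains unreliable, fall back on hair cell and synapse counts alongside ABRs.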